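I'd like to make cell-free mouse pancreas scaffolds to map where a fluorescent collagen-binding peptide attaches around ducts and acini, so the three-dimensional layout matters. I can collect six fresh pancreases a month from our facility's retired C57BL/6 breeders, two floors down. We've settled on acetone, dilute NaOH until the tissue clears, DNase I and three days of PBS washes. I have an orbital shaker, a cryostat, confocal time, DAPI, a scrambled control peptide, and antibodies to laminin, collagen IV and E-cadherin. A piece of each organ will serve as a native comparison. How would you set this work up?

The step I would worry about most is the shaking. Soaking and agitating work well on firm tissues whose collagen holds its shape once the cells are gone. A mouse pancreas is a loose spread of lobules in thin mesentery, with little capsule, and its acinar cells provide much of its bulk and support. As NaOH removes them, there is a substantial risk that the remainder will fragment or fold into a wisp during three days of washing. That wisp could be free of DNA and bind your peptide brightly while no longer showing where the acini were.

Fat in retired breeders concerns me less, since acetone should remove it. Self-digestion should also be limited with only two floors to travel. Alkali damage is harder to dismiss, because NaOH can strip basement membrane and unfold collagen, and lobules this thin may be overexposed before the thicker regions clear. Your scrambled peptide would not reveal binding sites created or lost that way, but your native pieces should.

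I would keep your chemistry and give the tissue mechanical support. Spread each fresh pancreas in its natural shape on fine nylon mesh, secure its edges, and enclose it in a cassette deep enough to avoid compression. Leave it there from acetone through staining, moving the cassette between baths with the shaker at its gentlest setting. Process just two organs before committing the rest, and compare them with their native pieces in thick cryosections and confocal stacks. Look for loss of DAPI and E-cadherin, open acinar baskets and continuous ducts outlined by collagen IV and laminin, and a similar peptide pattern. If those hold, continue and image the scaffolds on their mesh. If the baskets collapse or the binding shifts, make your map from thick native sections instead.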